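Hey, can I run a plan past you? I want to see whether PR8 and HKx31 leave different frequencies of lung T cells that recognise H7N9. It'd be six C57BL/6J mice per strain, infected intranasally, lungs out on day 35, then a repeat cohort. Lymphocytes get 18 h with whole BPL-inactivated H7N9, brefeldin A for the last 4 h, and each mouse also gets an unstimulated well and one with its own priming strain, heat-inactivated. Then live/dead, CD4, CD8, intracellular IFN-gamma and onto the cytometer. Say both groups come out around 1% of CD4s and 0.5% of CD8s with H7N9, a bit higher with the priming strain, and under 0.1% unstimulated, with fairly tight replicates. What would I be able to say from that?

My first thought is about what differs between these viruses. HKx31 carries PR8's six internal gene segments, with different HA and NA. Since T cell cross-reactivity between subtypes mostly targets internal proteins such as NP, M1 and the polymerases, I'd expect similar frequencies. That leaves the comparison valid, although it says little about priming with unrelated influenza backbones.

Next I wonder whether the IFN-gamma reflects recognition. Over 18 hours, whole virions could induce innate cytokines that activate bystander memory cells, which an unstimulated well wouldn't reveal. To overturn the reading, that would have to supply most of a signal at least five to ten times background. Inactivated virus is a weaker innate stimulus than live infection, and these lungs should hold plenty of memory cells against conserved proteins, so I'd expect mainly true recognition. An influenza B preparation, grown and inactivated the same way, would measure any such contribution.

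I also wonder about presentation, since inactivated virus reaches MHC class I inefficiently. That probably undercounts CD8 cells, but it should affect both groups alike. Heat and BPL treat virions differently, too, so I wouldn't turn the priming-strain comparison into a percentage of cross-reactivity.

I think you could say that both infections leave lung CD4 and CD8 cells that respond to H7N9 at day 35, at roughly 1% and 0.5% in this assay, with no evident difference between strains. Shared internal proteins are the likeliest explanation. Those frequencies wouldn't by themselves establish protection or tissue residence.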